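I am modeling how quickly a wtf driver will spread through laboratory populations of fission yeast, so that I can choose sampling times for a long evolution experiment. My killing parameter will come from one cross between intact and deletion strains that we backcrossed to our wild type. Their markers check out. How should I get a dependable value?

Check the parents' other wtf genes first. Backcrossing can introduce a suppressor when a paralog acquires driver sequence through gene conversion, and your model would then underestimate killing. In both actual parents, amplify the closest paralogs from unique flanks, prioritizing antidote-only genes, and sequence them entirely. Compare them with the reference and driver for copied tracts and changed repeats. Replace suspect stocks, confirming suppression by crosses with and without the allele. Then use k = 2 − 1/T, where T is transmission in the suppressor-free cross. Verify your population founders likewise.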